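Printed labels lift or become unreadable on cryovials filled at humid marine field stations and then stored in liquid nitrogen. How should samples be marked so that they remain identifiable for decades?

Use vials with a factory laser-etched 2D barcode and readable number, rated for liquid nitrogen storage, and make that number the sample's permanent identity. There is no adhesive to fail or ink to dissolve. Choose vials coded on both base and side, and never rely on the cap, since caps get swapped.

Lifting usually comes from sticking labels onto condensation, salt or frost. If you use ordinary cryovials, which are cheaper, label them before travelling, while they are clean, dry and at room temperature. Choose cryogenic wraparound labels with a clear tail that covers the print and overlaps itself, allow a day for the adhesive to bond, and pack them in sealed bags with desiccant. Let bags from air-conditioned rooms warm up before opening.

Unreadable print usually means the wrong printing method. Use thermal transfer with a full resin ribbon, because direct thermal print fades, inkjet runs, and wax ribbon smears. Alcohol and DMSO can attack even good print, so test a few vials with seawater, your solvents and several freezing and warming cycles. For unplanned samples, carry spare prelabelled vials, with a cryogenic marker as a last resort.

Scan each vial as it is filled, and record species, date, site, collector and box position, both on waterproof paper and in a backed-up database that exports to plain text. Photograph the vial beside its field sheet before freezing. Store in the vapour phase where possible, which reduces the risk of nitrogen entering vials and bursting them on warming.

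For vials already affected, photograph and map them before more labels detach. Working in nitrogen vapour, apply labels made specifically for frozen surfaces, or put each vial in a labelled cryogenic sleeve. Handle one at a time, so a loose label can only belong to one sample.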